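In a lipid-accumulating eukaryotic microbe, knockdown from an integrated, Pol III-driven shRNA can fade as the culture ages, even with promoters chosen for fairly steady native transcript levels. Treating an early reading as constant then overestimates repression during production. In general, a stable cassette does not guarantee steady knockdown, because target transcription and the silencing machinery can change within a run. Stability across passages is a separate property.

In Schizochytrium sp. HX-308, knockdown is weaker at 60 and 96 h than at 24 h across several promoters, although this appears to rest on one hairpin against a reporter. The size of the loss isn't established, and some endogenous targets are strongly silenced at 60 h. Other targets and hosts may behave differently. Mammalian cells, for example, sustain knockdown from integrated shRNAs.

A likely explanation is that this strain lacks an RNA-dependent RNA polymerase (RdRP) to amplify the silencing signal, since supplying one improves late knockdown. Alternatively, hairpin output or the silencing machinery may decline as cells shift to lipid accumulation, with added RdRP merely compensating. The following procedure applies either way, and the extra sampling is a cheap default in any similar microbe.

1. Measure target mRNA by RT-qPCR early and through the latest time that matters. Sampling three independent transformants at 24, 60 and 96 h is a workable schedule. Use an age-matched control without shRNA and a reference gene that is stable across growth phases.

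2. If knockdown holds, use the early value for that construct and process. If it changes, use the late value and rank constructs at that time.

3. To counter fading in this Schizochytrium strain, introduce Schizosaccharomyces pombe RdRP alongside the shRNA. This steadies silencing and improves 96 h reporter knockdown by roughly 20%, at the cost of another transgene. Its effects on endogenous targets, growth, titer and off-target silencing aren't established, so track growth and titer. In another strain or host that shows fading, compare the same construct with and without RdRP.

If you cannot measure late, allow for a range of losses that includes zero. Do not use the RdRP gain as a correction factor, because it need not equal the loss over time.

A single measurement is enough when it is taken at the culture age and under the conditions that your conclusion concerns. Choosing strains by final titer under production conditions also needs no correction, since any fading is already in the result. Otherwise, add a late time point, and add RdRP only if you find a fade large enough to matter.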